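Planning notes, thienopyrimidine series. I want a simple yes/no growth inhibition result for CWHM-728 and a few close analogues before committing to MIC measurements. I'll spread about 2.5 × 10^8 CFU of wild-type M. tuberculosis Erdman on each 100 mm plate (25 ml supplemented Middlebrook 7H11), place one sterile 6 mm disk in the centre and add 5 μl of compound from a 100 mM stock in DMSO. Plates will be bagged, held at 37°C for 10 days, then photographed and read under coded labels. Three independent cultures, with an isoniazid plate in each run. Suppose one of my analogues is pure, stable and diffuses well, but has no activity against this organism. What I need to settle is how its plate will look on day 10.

The obvious expectation is a continuous lawn growing right up to the disk. M. tuberculosis needs about three weeks to form good isolated colonies, but 2.5 × 10^8 CFU is roughly 40,000 per square millimetre. With a doubling time of about a day, that should give visible, confluent growth by day 10.

What could undo this is the DMSO, since it goes on neat and inhibits growth when sustained at several percent. To produce a false zone, it would have to stay near that level around the disk for days. There is only 5 μl, however, and it mixes freely with water and diffuses roughly a centimetre through agar within a day. Spread through just the nearest 1 ml, it is already down to 0.5%, and across the full 25 ml it is 0.02%. The strong exposure is therefore brief compared with even one division, and confined to the agar at the disk. That is too little to clear a visible ring. The compound itself amounts to 0.5 μmol, or 20 μM across the plate, so there is no meaningful osmotic effect either.

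The obvious expectation holds. On day 10, the inactive analogue's plate will carry an even, off-white to buff lawn reaching the edge of the 6 mm disk, with no zone of inhibition, while the isoniazid plate shows a wide clear zone. I will score that analogue as a no.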